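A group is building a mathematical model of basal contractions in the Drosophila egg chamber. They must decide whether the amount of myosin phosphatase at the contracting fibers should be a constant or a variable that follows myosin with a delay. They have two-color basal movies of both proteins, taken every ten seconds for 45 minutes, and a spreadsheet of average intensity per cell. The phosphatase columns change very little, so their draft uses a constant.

**1. Does the spreadsheet justify a constant?**

It does not. The model needs the amount at the fibers, whereas the spreadsheet describes the entire basal surface. During a pulse, phosphatase shifts toward the myosin-rich patch at the expense of its surroundings, leaving the cell average almost unchanged. Any mask spanning most of the cell suffers similar cancellation. The draft could therefore omit a real delayed response.

**2. How should they obtain the quantity the model needs?**

First, align each cell on its centroid and average its myosin images over time. Using only that average, center a small square on the brightest medial patch, within its half-maximum contour and clear of junctions. Leave it at that position in the cell, since picking bright pixels afresh in each frame can manufacture correlations. A traveling pulse would need a region that follows it.

Next, extract both channels from the square and from the complete basal outline. Correct bleaching and divide each trace by its mean. The first autocorrelation peak beyond zero gives the local period T. The τ that maximizes corr[myosin(t), phosphatase(t + τ)] gives the delay, positive when phosphatase follows. The phase is 360° × τ/T. Repeat the analysis on the whole-cell traces.

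The best square size is not known, so vary it in a few cells, choose the smallest with a stable delay, and apply that rule throughout.

**3. What would justify changing the model?**

Local oscillation with a flat total supports a nearly conserved basal pool whose share at the fibers varies. Expect a period of six to seven minutes and a lag near one minute. Before fitting, confirm that the surroundings dim as the patch brightens and that larger squares weaken the amplitude. Check contraction and focus artifacts with an inert fluorophore, and use antibody staining at different pulse stages to verify that endogenous phosphatase behaves like the tagged protein.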